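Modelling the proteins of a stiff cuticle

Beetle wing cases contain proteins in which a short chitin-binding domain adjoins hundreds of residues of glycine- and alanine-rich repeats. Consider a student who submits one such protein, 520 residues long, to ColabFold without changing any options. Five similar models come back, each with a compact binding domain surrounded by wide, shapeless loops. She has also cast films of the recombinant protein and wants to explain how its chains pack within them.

The first thing to inspect is how many sequences contribute a residue, rather than a gap, at each alignment position. A well-covered binding domain can conceal repeats for which MMseqs2 found next to nothing. AlphaFold2 tends to leave such regions shapeless, and agreement between models cannot expose a fault in their common input.

When depth drops in this way, change the search. Submit the unmasked sequence to Jackhmmer against UniRef90, small BFD and MGnify, and combine the matches. Try cutoffs of 20% identity and 50% query coverage, easing the latter if it strips out homologues of the short domain. Recount the depth over the repeats, where the gain can reach hundreds of times. Then calculate five models with eight ensemble passes and apply Amber relaxation.

A fold that returns in independent runs is an alignment-dependent hypothesis and should be reported beside the original result. Jackhmmer has not been shown to be generally more accurate, and repeats can attract false solenoids. The student should therefore compare calculated diffraction or chemical shifts with measurements on her films.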